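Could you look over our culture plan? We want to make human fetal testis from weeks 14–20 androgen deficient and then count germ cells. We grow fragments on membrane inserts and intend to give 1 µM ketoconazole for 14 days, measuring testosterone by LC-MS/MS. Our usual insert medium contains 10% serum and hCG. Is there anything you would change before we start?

Take the hCG out of your shared medium. It can mask ketoconazole's effect, probably by driving steroid production hard enough to compensate for an incomplete block. You could end up counting germ cells in tissue that was never deficient. Second-trimester explants secrete enough testosterone on their own to show inhibition.

Split each specimen among vehicle, 1 µM ketoconazole and a separate responsiveness control with 1 IU/mL hCG, matching DMSO at 0.1%. Change all medium every 48 hours and combine each insert's collections over the 14 days. Inserts need more medium than hanging drops, so make sure that vehicle concentrations sit well above your quantification limit.

Work out 100 × (1 − treated/mean vehicle value for that specimen) and use a paired test. Expect a reduction of somewhat under half, and confirm it before counting cells.

Experience differs between groups, and the masking is poorly documented, with no hCG dose known to avoid it. Pilot vehicle and drug with and without hCG on your inserts, and retain it only if suppression survives.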